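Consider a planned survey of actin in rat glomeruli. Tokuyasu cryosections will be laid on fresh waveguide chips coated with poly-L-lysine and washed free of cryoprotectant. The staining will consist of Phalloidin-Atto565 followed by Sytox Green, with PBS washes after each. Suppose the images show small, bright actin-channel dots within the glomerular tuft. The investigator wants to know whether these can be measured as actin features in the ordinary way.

Bright dots deserve special suspicion when phalloidin shares a section with a CellMask membrane dye. On coated waveguide chips, that combination can create dense surface spots that imitate actin puncta, although the mechanism remains unknown. Here the only companion label is a nuclear stain. Phalloidin without the membrane dye does not produce those spots, and it combines cleanly with Sytox Green, so the staining needs no change. The investigator should make the routine inspection of controls and bare surface, then measure the dots as actin features with the usual analysis.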